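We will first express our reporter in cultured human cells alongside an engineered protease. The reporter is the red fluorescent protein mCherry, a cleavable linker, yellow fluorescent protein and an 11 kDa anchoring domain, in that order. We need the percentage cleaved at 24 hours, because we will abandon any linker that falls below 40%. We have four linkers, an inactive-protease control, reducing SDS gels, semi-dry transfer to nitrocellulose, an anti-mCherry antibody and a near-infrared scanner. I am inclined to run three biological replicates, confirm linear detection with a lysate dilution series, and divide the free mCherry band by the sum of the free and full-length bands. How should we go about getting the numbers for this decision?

Taking both bands from one lane cancels loading differences, and the inactive-protease control will reveal cleavage by cellular enzymes. Boiling can split mCherry at its chromophore and produce extra bands, but the same chromophore is present in both forms, so proportional losses should largely cancel.

The ratio also assumes that a molecule of either form gives the same signal. Free mCherry is about 27 kDa, whereas the full reporter is about 27 plus 27 plus 11, or 65 kDa. In semi-dry transfer, larger proteins leave the gel more slowly, while smaller ones can pass through nitrocellulose. The antibody may also reach its epitope differently in the two forms once they are bound. We therefore cannot assume equal recovery, or even be sure which way the bias runs.

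Would that change a decision? If the free form is detected twice as efficiently, a true 25% cleavage gives 50 units against 75 and reads as 40%. If it is detected half as efficiently, a true 40% gives 20 against 60 and reads as 25%, so we discard an acceptable linker. The ranking would survive, but our cutoff is absolute.

The dilution series cannot reveal this, because both bands can be perfectly linear with different slopes. Three replicates would just repeat the bias, and the inactive control anchors only the zero end. We need samples in which the true proportion is already known.

We should keep the blot but calibrate it, since I am confident that the raw ratio is unsafe near 40%, though the size of the error is unknown. We can purify free mCherry and full-length reporter, match their molar concentrations by mCherry absorbance, and mix them in untransfected lysate to represent 0, 20, 40, 60 and 100% cleavage. Those mixtures should be heated like the samples and run on every blot. We then read each replicate from that curve and abandon a linker only when its corrected value falls below 40%.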